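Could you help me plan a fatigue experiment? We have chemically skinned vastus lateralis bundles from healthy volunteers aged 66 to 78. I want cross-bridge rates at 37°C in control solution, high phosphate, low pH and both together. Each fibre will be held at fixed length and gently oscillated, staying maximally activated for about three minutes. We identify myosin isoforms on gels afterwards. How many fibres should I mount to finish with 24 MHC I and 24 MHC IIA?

Plan on testing 73–78 fibres. The reputation of fast fibres for failing in the heat would suggest far more, but that damage appears to depend on the protocol. Expect to exclude only about 5% of either type if you take these precautions together.

Fix both ends with glutaraldehyde and put fresh T-clips on the fixed regions. Use 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol. Set sarcomere length to 2.65 µm, activate maximally at 15°C, relax and reset the length. Warm in relaxing solution, pass through low-EGTA pre-activating solution, and keep oscillations to 0.05% of fibre length. Reject poor fits and tension losses over 10%.

Divide your target by the retained fraction and by the scarcer type's share. With about 35% MHC I, 24/(0.95 × 0.35) rounds up to 73. Allowing a cautious 12% loss gives 78. Add spares for preparation breakages.

These allowances rest on limited experience, so check losses by type on your first gels. If they clearly exceed 12%, inspect fixation and handling before cooling.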